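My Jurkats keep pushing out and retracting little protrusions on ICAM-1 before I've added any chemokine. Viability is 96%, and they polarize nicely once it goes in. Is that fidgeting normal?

Yes, that's normal. Jurkats constantly remodel their actin and probe the surface without any chemokine, and a little basal LFA-1 engagement on ICAM-1 makes this easier to see. With 96% viability and good polarization on cue, your cells sound healthy, so carry on.

If you're quantifying the response, record five to ten minutes of baseline and include a buffer-only addition, since pipetting alone can stir them up. Count a cell as polarized only when it holds a leading edge and a uropod for a couple of minutes, which keeps the fidgeting out of your numbers.

Baseline activity shifts with temperature, serum and culture density, so keep those and the settling time consistent between days, and prewarm your additions to 37°C.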